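A human natural killer cell can leave a culture wearing CD3 that it picked up from an activated T cell. The standard cytometry gate then rejects it as a T cell, and the killer cell count falls. Reliable identification requires its own markers, or a dye applied before mixing.

Any marker that can change owners can misclassify its recipient. We ask users to bear this in mind when submitting bookings like the following.

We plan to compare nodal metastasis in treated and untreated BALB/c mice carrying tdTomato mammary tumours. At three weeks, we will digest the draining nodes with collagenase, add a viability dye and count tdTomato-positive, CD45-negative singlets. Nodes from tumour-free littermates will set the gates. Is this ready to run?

Here the marker that changes owners is tdTomato, and the recipients are follicular dendritic cells. In immunocompetent mice they accumulate it even in nodes without metastases. Being CD45-negative, they fall inside your gate, and tumour-free controls have no reporter to reveal them. Whereas borrowed CD3 loses real cells, borrowed tdTomato adds false ones, so an effective treatment could look weak.

Please book histology instead. Collect at matched primary tumour sizes, recording weight and days since implantation. Section at least three separated levels and stain for CD21/35 and IgD. Discard signal tracing the CD21/35-bright follicular networks, along with specks inside macrophages. Score intact, nucleated, reporter-filled cells blind, using confocal stacks for candidates near follicles.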